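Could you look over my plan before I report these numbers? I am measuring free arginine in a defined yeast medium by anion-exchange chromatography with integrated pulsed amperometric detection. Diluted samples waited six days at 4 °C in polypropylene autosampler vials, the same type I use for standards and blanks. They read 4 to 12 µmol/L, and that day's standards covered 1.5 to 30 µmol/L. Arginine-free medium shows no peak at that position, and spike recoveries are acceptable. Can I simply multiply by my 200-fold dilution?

Your samples spent those six days in polypropylene, and that settles the main concern. Arginine is barely retained on this column, so a peak that comes from unwashed glass gets integrated with it and grows during storage. In glass, readings as low as yours could be seriously inflated. Your vials do not supply that peak, although they may give a slight, stable negative signal. Go ahead as usual. Read each sample from that day's calibration curve and multiply by 200, which gives 0.8 to 2.4 mmol/L, with no storage correction.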